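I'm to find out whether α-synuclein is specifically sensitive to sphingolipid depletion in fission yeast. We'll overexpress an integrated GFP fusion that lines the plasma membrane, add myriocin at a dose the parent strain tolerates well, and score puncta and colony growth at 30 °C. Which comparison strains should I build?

The obvious worry is that the drug simply poisons the cells, but the parent tolerates this dose. What bothers me more is that I'm sending a lot of material to one place. Quantity and placement have effects of their own, which get credited to the material's identity if the control lacks them. Beetle larvae missing a digestive enzyme are partly rescued even by boiled replacement enzyme, probably because it is accessible food.

My equivalent is the load on membrane trafficking. Soluble GFP adds little, so beside it α-synuclein could look falsely special. In budding yeast, blocking sphingolipid synthesis drives even harmless membrane-anchored GFP into puncta and can make it toxic, while sparing soluble GFP. In fission yeast I can only suspect this.

So I'll build both soluble and lipid-anchored GFP with the same promoter and integration site. I'll confirm that the anchored version reaches the plasma membrane, is harmless untreated and matches α-synuclein in abundance. Every strain gets the drug, and only a response beyond anchored GFP's counts as possibly specific.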